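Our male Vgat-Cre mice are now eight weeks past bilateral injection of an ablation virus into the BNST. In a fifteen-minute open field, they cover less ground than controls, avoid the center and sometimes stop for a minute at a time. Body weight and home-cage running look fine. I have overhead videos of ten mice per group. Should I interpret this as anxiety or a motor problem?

Record synchronized video and EEG in both groups during transfer and testing in an unfamiliar arena, after several baseline days. This ablation can cause epilepsy within two months, so those stops may be seizures or postictal suppression. Novelty seems to provoke episodes, though evidence is thin, and normal home-cage running cannot exclude them.

Check each stop for spikes or large discharges followed by flattening. Report seizure incidence, and analyze exploration with and without the time from onset to EEG recovery. Even a remaining deficit could reflect chronic epilepsy, so withhold both labels for now.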